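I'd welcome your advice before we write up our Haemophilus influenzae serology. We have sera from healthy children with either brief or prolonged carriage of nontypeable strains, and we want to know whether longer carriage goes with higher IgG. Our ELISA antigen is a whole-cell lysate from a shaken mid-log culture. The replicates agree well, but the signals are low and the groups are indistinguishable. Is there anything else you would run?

I would add a biofilm lysate coating before reporting no association. With pneumococci, antibodies from carriage tend to react more strongly with biofilm-grown cells, whose proteins differ from those made in broth. A broth coating can give reproducibly low readings while missing a difference between groups. Your organism also forms biofilms, but the pneumococcal evidence is slim and may not transfer, so treat this as something to test.

Start by staining static cultures of several isolates with crystal violet and picking a strong former. A weak one could give you another uninformative negative. Using your usual Haemophilus medium, prepare a washed adherent layer and a mid-log culture of that isolate. Lyse them the same way, equalize protein and residual detergent, and try coating at 2 µg/mL.

Run every child's serum and a low-reactivity control on both, within the unsaturated range. Report both results and the ratio (biofilm signal − background)/(broth signal − background), which becomes unreliable as the broth signal nears background. If the groups still overlap on both coatings, your negative finding is much more convincing.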